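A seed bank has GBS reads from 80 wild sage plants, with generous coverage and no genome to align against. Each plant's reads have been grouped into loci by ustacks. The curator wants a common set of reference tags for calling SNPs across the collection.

Restriction sites recur across plants, so shared loci yield near-identical consensus sequences. These resemble reads, so ustacks can cluster them once they are labelled by plant and pooled. Each represents an entire locus, hence `-m 1`. This bypasses cstacks, which can quietly lose most shared tags, especially deep ones.

Distinct labels then measure presence, so keep clusters containing at least 40 plants. Alleles left separate would divide their reads and mask SNPs, so collapse tags with at least 98% blastn identity before aligning. Evidence for the gain is narrow, so compare yields with cstacks.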